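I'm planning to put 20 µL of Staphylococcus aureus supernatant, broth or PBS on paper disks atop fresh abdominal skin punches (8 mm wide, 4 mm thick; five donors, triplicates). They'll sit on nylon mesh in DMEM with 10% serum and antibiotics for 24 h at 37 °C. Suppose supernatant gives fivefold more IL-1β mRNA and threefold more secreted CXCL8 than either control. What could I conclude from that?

My first thought is that punching skin wounds it, and a day in culture will raise IL-1β and CXCL8 by itself. But the broth and PBS punches have the same cut edges, wet disks and serum, so your increases are on top of that background. A high background would, if anything, shrink the fold difference. Broth also accounts for the bacterial medium's ingredients, and the antibiotics make growth of stray bacteria an unlikely explanation.

Then there is the question of whether the readouts agree. IL-1β mRNA shows a transcriptional response, though it doesn't measure release of the mature cytokine, while CXCL8 shows that an inflammatory protein is actually being secreted. Fivefold and threefold are substantial changes, and each donor supplies their own controls. I'd average the triplicates and compare conditions within donors, with five as the sample size.

With the donors pointing the same way, you can conclude that material released by S. aureus induces an inflammatory response in human skin explants within 24 hours, increasing both IL-1β expression and CXCL8 secretion.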